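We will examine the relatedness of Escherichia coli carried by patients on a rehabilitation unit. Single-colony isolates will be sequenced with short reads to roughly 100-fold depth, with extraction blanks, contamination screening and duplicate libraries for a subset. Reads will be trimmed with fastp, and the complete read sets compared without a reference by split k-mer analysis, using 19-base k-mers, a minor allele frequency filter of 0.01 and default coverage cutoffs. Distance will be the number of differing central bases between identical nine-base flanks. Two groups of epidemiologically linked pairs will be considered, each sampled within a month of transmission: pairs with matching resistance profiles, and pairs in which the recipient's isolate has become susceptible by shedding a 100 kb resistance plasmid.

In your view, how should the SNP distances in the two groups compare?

What matters to me is what losing a plasmid does to this particular distance. A SNP is counted only when both isolates contain the same flanks with different central bases. Shedding 100 kb removes roughly 100,000 split k-mers, but these then have no counterpart and contribute no SNPs.

Could the plasmid share flanks with the chromosome, for example in insertion sequences? If the copies differ centrally, the donor has a mixed base, which the stringent allele filter should exclude as ambiguous. A false SNP would require the chromosomal copy to go essentially unseen, which is unlikely at 100-fold depth. Extraction or library preparation may skew plasmid coverage, but hardly enough to hide that copy for a large, typically low-copy plasmid.

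The 0.01 filter may also discard some sound sites because of stray read errors. That would reduce sensitivity similarly in both groups.

I expect the two groups to have essentially the same SNP distances, typically zero to a few, given less than a month of divergence and allowing for diversity within the donor. Plasmid loss should lower the proportion of shared k-mers by roughly 2%, without inflating SNP distance or hiding transmission.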